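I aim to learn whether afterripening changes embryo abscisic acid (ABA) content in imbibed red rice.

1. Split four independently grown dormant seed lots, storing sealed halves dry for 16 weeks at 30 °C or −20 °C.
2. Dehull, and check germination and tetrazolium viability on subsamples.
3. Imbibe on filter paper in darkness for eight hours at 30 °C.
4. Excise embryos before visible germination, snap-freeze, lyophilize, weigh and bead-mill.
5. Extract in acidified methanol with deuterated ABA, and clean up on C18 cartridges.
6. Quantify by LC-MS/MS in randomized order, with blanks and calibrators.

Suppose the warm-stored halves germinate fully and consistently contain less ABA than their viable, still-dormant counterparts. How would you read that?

Picture two embryos from the same lot going into storage. One spends 16 weeks warm and dry, where afterripening can proceed, while the other is held nearly unchanged in the freezer. Very dry seed can fail to afterripen, and damp seed can age or suffer ice damage. Here, though, the warm half germinates fully and the cold half remains viable and dormant, so we appear to have the intended contrast.

Both are then dehulled and wetted. Dehulling can weaken dormancy, but the germination check comes after it and shows that dormancy survived. Over eight hours, the embryos hydrate, restart metabolism, and begin making, degrading and leaking ABA. Any initial temperature difference disappears within minutes in grains this small. If afterripened embryos hydrate or lose ABA faster under identical conditions, that is part of the effect we want to measure.

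Could we simply be comparing seedlings with seeds? Excision precedes visible germination, which largely removes that worry. The afterripened embryo may already be moving toward germination internally, so lower ABA could be either a cause or an early consequence, but your question does not depend on which.

Now we cut the embryo out. Wounding and drying can stimulate ABA synthesis, but substantial accumulation generally takes longer than excision and snap-freezing, and both groups are handled alike. Lyophilizing removes water content as a bias, and eight hours allows little change in dry mass. During cleanup and ionization, deuterated ABA travels with the native hormone, correcting for losses and signal suppression.

We can be fairly confident that afterripening by warm, dry storage lowers embryo ABA per unit dry mass at eight hours of imbibition in these lots. The risk of a handling artifact looks low, so I would accept that reading without changes. It leaves open when the difference arose and whether it causes dormancy release.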